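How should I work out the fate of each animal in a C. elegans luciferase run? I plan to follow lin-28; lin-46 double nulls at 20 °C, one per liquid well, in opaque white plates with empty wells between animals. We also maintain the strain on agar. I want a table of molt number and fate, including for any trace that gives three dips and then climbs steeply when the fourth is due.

Best answer: Light from a neighbour is the usual worry with sudden increases, but opaque walls and empty wells make that unlikely.

The hard part is that you want an anatomical outcome from one number per time point. Such a number can show when something changed without showing where, and the best-known explanation tends to get the credit.

For a climbing worm trace, that explanation is vulval bursting, which does increase the light. Apply it here and your table will blame the wrong organ, overstate immediate death and leave these animals a molt short.

In this double mutant, a rise replacing the fourth dip can mark failed shedding of the pharyngeal cuticle. Expect an aberrant fourth molt in something approaching half of them. Why it brightens the signal isn't known. Your agar stock can't help, since the animals look normal there.

Stop the run after the rises and recover worms from the wells, noting which trace belongs to each. Take some with normal traces too. By differential interference contrast, check the head for old cuticle attached through the mouth plug, sometimes with the pharynx partly torn out, and check the vulva for extruded tissue. Enter each confirmed shedding failure as three molts completed and four attempted.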